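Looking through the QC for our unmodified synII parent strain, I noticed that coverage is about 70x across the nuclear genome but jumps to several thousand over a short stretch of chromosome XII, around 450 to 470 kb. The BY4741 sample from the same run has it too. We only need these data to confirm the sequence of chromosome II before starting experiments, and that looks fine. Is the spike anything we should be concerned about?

No, that's the ribosomal DNA array (RDN1), and the spike is expected. Yeast typically carries 100 to 200 tandem copies of the 9.1 kb repeat, but the reference includes only two, so reads from the whole array pile up there. At 70x, that gives several thousandfold coverage, just as you see in both strains.

It has no bearing on your chromosome II confirmation, so go ahead with your experiments. If you later use these data as a copy number baseline, mask that region or normalise to median coverage.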